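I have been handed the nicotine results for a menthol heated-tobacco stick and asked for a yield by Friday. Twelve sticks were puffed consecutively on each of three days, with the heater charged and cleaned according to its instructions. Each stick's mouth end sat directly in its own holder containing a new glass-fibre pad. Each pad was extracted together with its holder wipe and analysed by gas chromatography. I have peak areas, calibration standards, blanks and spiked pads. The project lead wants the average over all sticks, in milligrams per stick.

These numbers arise when aerosol droplets land on a pad, their nicotine dissolves in the extraction solvent, and the chromatograph measures its concentration. Each result therefore represents what one pad and holder caught.

Does a stick's place in the sequence matter? It can when consecutive heated-tobacco sticks share tubing and a filter on the way to an online analyser. Condensate builds up and probably absorbs nicotine, releasing it slowly, so later sticks read low and peak after the volatile gases. With that arrangement, I would keep only the first few sticks after cleaning, before the timing or yield changed.

Here, though, every stick sat directly in its own holder with a new pad. There was no shared sampling path upstream in which a deposit could grow, and the collected material is exactly what was extracted. The twelfth stick had the same collection conditions as the first. Dropping later sticks would only cost me precision, so I will do the ordinary calculation.

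1. I will check that the calibration covers the samples and that blanks and spike recoveries meet our usual limits.
2. I will convert each peak area to an extract concentration, allowing for any dilution.
3. I will calculate yield as (extract concentration − blank concentration) × extraction volume. With one stick per pad, milligrams per millilitre times millilitres gives milligrams per stick.
4. I will exclude a result only for a documented fault, such as a leaking holder or an interrupted heating cycle.
5. I will average each day's sticks, then calculate the mean and standard deviation of the three daily averages.

The lead will get the average as requested, using every valid stick, with the puffing regime and collection method stated beside it.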